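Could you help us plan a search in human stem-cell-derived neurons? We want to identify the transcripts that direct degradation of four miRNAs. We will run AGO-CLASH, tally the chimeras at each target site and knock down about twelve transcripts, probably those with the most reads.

Choosing by reads alone could lose triggers. Among conserved, well-paired sites from mouse embryos, counts poorly predict degradation in fibroblasts. Whether human neurons behave likewise is unsettled, and findings vary between labs, so check where known triggers rank in your libraries.

Enrich for your four miRNAs with probes. Keep expressed, conserved sites with perfect seeds and extensive 3′ pairing, then choose three per miRNA with the most negative 3′ pairing energy. That ordering has no proven advantage, but it is a practical start. Include low-count sites, and validate by knockdown followed by site deletion.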